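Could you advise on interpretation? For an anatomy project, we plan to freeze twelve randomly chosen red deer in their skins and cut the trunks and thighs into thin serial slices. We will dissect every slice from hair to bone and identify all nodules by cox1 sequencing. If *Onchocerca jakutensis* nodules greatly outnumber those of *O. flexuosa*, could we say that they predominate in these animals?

Freezing might spoil the worms' appearance, but you are identifying them by sequence.

A lopsided count does make me ask whether preparation threw one kind away, as bead cleanup of DNA can discard short strands with the liquid and leave long ones overrepresented. Skinning does this in deer: *O. jakutensis* follows the hide while *O. flexuosa* mostly stays in the back-muscle fascia, so hides alone cannot establish composition.

That bias needs an unexamined layer, however, and your slices contain skin and fascia together, both of which you will search. Go ahead as planned, count nodules by species, and, should the result be as you suppose, report that *O. jakutensis* nodules predominate in these twelve deer.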